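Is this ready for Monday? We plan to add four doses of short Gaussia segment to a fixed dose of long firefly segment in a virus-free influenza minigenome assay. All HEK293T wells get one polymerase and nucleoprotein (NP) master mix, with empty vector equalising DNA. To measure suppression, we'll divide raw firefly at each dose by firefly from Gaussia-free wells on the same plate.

With any normalised result, I ask whether the treatment can get at the divisor, because a shrinking divisor inflates the answer. The inhibitor CHIR99021, for instance, can deplete its target kinase, raising the phosphorylated fraction without adding any phosphorylated protein. Minigenome assays have a similar trap. Raising polymerase without NP can depress firefly even in reference wells, so the ratio improves as output falls, and real rescue has been seen only with both increased.

That requires the reference to change between conditions, and yours cannot. Support plasmids are identical throughout, and every dose is divided by the same wells, which never receive Gaussia. Your normalised curve is simply the raw firefly curve rescaled. Go ahead, and read a value of 0.5 as half the firefly output.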